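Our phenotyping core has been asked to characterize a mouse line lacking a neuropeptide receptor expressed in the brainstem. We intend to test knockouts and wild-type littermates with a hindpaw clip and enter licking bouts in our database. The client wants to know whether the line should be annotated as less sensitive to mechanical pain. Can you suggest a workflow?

Most cores would compare bout totals and annotate a lower count as reduced sensitivity. That works when mice move well and plainly ignore the clip, but the total cannot show that they do. When superior lateral parabrachial Tacr1 neurons are activated, bouts decrease even as shaking and later licking increase. The reversal is known for that population, and needs checking in your knockout.

Equalize prior clip exposure between genotypes and video an undisturbed baseline. Attach the clip for 60 seconds, with a hard stop at 70. Keep recording for a uniform period, perhaps five minutes, that exceeds wild-type recovery. With genotype concealed, enter shaking time, licking time, bouts, escapes and freezing for every stage. Shaking and licking after removal are the essential additions.

If either goes up while bouts go down, the count is misleading, although the cause remains open. Hold the annotation, try another stimulus and assess arousal. If licking and shaking both go down, nothing else takes over and locomotion is sound, annotate the line as less sensitive.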